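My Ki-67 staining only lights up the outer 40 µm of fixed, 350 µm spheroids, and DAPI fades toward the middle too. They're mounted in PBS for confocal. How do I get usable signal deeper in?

Clear the spheroids before changing the staining. DAPI normally penetrates well, so its fading points to light scattering, which limits confocal imaging in PBS to roughly 50 to 100 µm.

Try your existing samples in fructose-glycerol (60% glycerol with 2.5 M fructose) overnight, or 80 to 90% glycerol for a simpler, less complete option. Mount with a 0.5 mm spacer, with the spheroids against the coverslip. Use a glycerol or silicone objective if available, check that its working distance covers the sample, and increase laser power with depth. Reaching the equator, about 175 µm in, is usually enough. If the centre stays dim, ethanol dehydration followed by ethyl cinnamate clears more strongly, although it shrinks the sample.

If DAPI recovers but Ki-67 remains a rim, the next suspect is antibody penetration. Fix the next batch in 4% PFA for 30 to 60 minutes, permeabilise in 0.5 to 1% Triton X-100 for several hours, and block. Give the primary 48 to 72 hours and the secondary 24 to 48 hours, rocking with 0.2% Triton present, and wash for several hours after each. Add DAPI with a far-red secondary, since longer wavelengths scatter less.

The rim may also be partly real, because spheroids this size often proliferate mainly in their outer layers. The cleanest test, and your fallback, is to cut 10 µm cryosections and stain those through the centre. If Ki-67 is still peripheral there, it's biology. If central nuclei are positive, your whole-mount protocol is missing them.

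When you quantify, report the fraction of nuclei that are Ki-67 positive against distance from the surface, as raw intensity still falls with depth after clearing.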